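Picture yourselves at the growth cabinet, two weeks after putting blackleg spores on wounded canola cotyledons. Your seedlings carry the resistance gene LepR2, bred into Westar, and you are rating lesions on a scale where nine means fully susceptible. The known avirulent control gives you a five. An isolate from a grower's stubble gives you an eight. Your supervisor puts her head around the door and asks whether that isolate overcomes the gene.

Tell her you don't know yet. Some genetic backgrounds express resistance so feebly that even an avirulent isolate can earn an eight. And your control can't vouch for its neighbor, because isolates are affected unequally. Repeat the inoculation with LepR2 in a strong background, such as Topas, validated with several avirulent isolates and a virulent one. Include the parent without the gene, and make sure it becomes fully diseased. Small lesions on the LepR2 line then mean avirulence. Only if it fares nearly as badly as its parent do you say virulent.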